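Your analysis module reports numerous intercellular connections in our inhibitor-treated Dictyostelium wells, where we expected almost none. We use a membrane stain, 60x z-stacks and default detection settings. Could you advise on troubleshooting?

The connections may well be real. Which inhibitor did you use? In Dictyostelium, latrunculins can induce nanotubes even as the cells round up. Rounding can also leave retraction fibres that take up the same stain.

Start by inspecting 20 to 30 detections in the raw z-stacks, including side views, alongside vehicle controls at identical contrast. What you see determines the fix:

- Strands lying entirely along the glass are probably retraction fibres. Exclude the lowest micrometre or so, and require both ends to meet a cell.
- Detections with no continuous strand suggest dye debris, touching edges or faulty outlines. Adjust the cell masks for rounded cells, try a minimum length of 2 µm, and wash out excess dye.
- Continuous, suspended strands should be counted. They may be induced nanotubes, stretched contacts or stalled division bridges, so add a tubulin stain and film drug addition to see how they arise.

Before rerunning the batch, have someone score about ten fields per condition blind, tune the detection against those, and apply the same settings to every well. Avoid raising the threshold until the treated wells look empty, as that could erase a real effect. If agreement stays poor, use manual scoring and report the fraction of connected cells.

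Should the connections hold up, this treatment is unsuitable as your negative control. Replace latrunculin with 50 µM cytochalasin D for 20 to 60 minutes, with matched DMSO. The evidence is limited, so confirm in live cells that it also suppresses the tubes induced by 10 µM latrunculin B. For transfer experiments, include populations separated by a 0.4 µm insert.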